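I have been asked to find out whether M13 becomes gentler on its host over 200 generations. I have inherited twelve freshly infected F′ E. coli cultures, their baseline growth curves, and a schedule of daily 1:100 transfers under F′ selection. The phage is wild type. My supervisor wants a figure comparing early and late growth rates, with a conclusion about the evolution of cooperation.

I should add about 1% uninfected ancestor at every transfer, controls included. Otherwise most lines could lose this imperfectly inherited phage despite F′ selection, and I might mistake fast, phage-free growth for cooperation. With densities matched, each well gets 196 µl of medium, 2 µl of culture, and 2 µl of a hundredfold-diluted ancestral overnight grown from the freezer. I will spot filtrates on susceptible lawns every five passages and at the finish, checking negatives by PCR. To judge gentleness, I will also compare evolved and original phage on the ancestor.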